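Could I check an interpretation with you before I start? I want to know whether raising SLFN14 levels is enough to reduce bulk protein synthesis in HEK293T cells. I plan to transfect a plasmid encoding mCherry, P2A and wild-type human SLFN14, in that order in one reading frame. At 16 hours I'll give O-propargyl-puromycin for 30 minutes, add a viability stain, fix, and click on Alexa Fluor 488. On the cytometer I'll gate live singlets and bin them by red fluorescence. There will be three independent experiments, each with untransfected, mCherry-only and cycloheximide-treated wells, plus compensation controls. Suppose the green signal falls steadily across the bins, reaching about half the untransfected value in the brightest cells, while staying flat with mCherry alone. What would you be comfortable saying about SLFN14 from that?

I'd be comfortable saying that overexpressing wild-type SLFN14 is enough to reduce bulk protein synthesis in HEK293T cells, in a dose-dependent way, by about half in the highest expressers at 16 hours.

The flat mCherry-only curve argues against transfection burden or spectral spillover, the live gate removes dead cells, and cycloheximide shows you where the assay's floor lies. Cells that translate well should, if anything, make more mCherry, so the binning works against the trend you'd be seeing.

I did pause at having mCherry upstream, since a bulky N-terminal tag could change a protein's activity. But P2A makes the ribosome skip a peptide bond, so SLFN14 emerges as a separate protein with just an extra proline. A small fraction will remain fused. To mislead you, that fraction or the proline would have to create an inhibitory activity that native SLFN14 lacks, which is far-fetched for a protein that is already a ribosome-associated endoribonuclease.

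So red fluorescence is a reasonable guide to relative SLFN14 dose, and I'd run it as planned.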